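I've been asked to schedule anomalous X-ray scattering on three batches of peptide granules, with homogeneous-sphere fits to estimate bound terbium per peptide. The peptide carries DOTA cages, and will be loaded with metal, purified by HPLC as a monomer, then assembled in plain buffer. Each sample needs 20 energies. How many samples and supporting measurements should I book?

I'll be turning an element's whole signal into a bound amount, which runs high whenever another form of that element shares the particle. Granules grown in excess lanthanide chloride probably take up salt, and this fit can then exaggerate binding about tenfold despite background subtraction. That would mean allowing time to fit a separate salt phase and assay pellets.

But it requires unbound terbium. Chromatography removes that before any granule exists, DOTA holds its metal far longer than this experiment lasts, and the buffer supplies none. Every terbium ion in a granule therefore arrives attached to a peptide.

I'll book the three batches and a buffer blank at all 20 energies, plus the usual intensity standard, and fit homogeneous spheres as proposed.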